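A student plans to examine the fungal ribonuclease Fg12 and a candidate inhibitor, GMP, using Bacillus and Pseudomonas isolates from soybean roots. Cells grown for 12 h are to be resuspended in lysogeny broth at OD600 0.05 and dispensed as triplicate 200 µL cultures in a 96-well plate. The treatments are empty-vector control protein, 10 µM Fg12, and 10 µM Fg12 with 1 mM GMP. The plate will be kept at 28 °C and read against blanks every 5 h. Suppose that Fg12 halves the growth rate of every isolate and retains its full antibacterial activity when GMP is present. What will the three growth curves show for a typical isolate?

The obvious expectation is that the control culture rises fastest, while the two Fg12 cultures follow the same slower curve, each taking twice as long to double.

GMP could undo this if it fed the bacteria enough to speed their growth, which would look like a rescue. That would require growth to be limited by something GMP supplies, such as purines, phosphate or carbon. However, lysogeny broth already provides plentiful nutrients, including nucleic acid breakdown products from yeast extract. At 1 mM, GMP adds roughly 0.4 g/L to about 15 g/L of tryptone and yeast extract. Any benefit would be slight beside a halving of growth rate.

The expectation therefore holds. From OD600 0.05, the control will climb steeply and level off first. The Fg12 and Fg12 plus GMP curves will lie below it and roughly overlap, with the gap clearest at the early readings, around 5 and 10 h. They may approach the control after it reaches stationary phase, but GMP will give no appreciable rescue.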